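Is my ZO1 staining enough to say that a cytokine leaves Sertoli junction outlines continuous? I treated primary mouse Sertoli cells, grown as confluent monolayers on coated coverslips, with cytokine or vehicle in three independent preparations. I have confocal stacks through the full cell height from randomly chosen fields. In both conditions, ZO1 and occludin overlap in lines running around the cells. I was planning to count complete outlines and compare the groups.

Score the outlines in the stacks you already have, with the treatment labels hidden. Make a maximum-intensity projection through the junctional planes, follow each cell's perimeter, and divide the number of cells with unbroken ZO1 by the number examined. Leave out cells cut off by the image edge. Decide beforehand what counts as a gap, and inspect individual planes wherever cells overlap.

Colocalized ZO1 and occludin can be falsely reassuring in testis cross-sections. There the network is cut edge-on, so connected and fragmented junctions may both appear as basal dots, and whole tubules must be viewed from the surface. Your cells form a single layer on a coverslip, so you already see the network face-on, with each perimeter in view. Your planned analysis is appropriate.

Use the same display settings throughout, and compare cytokine with vehicle within each preparation, treating the preparations as your replicates. If the counts agree, report that you detected no loss of ZO1 continuity in these cultures. Keep the wording to continuity, since outlines do not measure how tightly the monolayer seals.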